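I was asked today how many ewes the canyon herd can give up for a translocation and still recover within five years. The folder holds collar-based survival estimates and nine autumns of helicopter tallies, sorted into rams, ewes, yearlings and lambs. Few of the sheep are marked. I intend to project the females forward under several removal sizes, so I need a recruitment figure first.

Recovery time depends on recruitment, and I can't trust lambs per ewe. Despite the yearling column, a shifting, unknown share of both yearling sexes probably got called ewes. Applying that diluted ratio only to adults would make recovery look too slow.

I'll use R = lambs / (ewes + all yearlings), which mislabeling can't move. Each projected autumn then gets 0.5 × R × (A + 2Y) female lambs, from that autumn's adult (A) and yearling (Y) females. Yearlings don't breed, but counting them twice restores the males in my denominator, assuming we encounter both sexes equally.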